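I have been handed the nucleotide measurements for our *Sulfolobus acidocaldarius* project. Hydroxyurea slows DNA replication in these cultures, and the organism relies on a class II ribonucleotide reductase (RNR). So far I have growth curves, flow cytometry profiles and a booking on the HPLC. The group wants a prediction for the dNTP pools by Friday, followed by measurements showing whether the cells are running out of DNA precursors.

I should predict supply and demand separately. Hydroxyurea may spare class II RNR, so synthesis could continue while incorporation slows. Unused dNTPs would then accumulate. My rough expectation is two to three times more dATP, dGTP and dTTP relative to total NTPs, with dCTP falling by up to half. The evidence is thin and varies between labs, so I must check all four in our species.

My biggest worry is death. Dead cells lose nucleotides but still count as biomass, so raw amounts could suggest starvation even if the survivors are well supplied.

I will sample several doses and times, including the mildest that slows replication, and record viability, intact cell counts and DNA content. Each extract gets all four dNTPs and all four NTPs measured.

If summed NTPs track intact cells, I will divide each treated dNTP/ΣNTP ratio by its untreated counterpart. Otherwise I will use amounts per intact cell, since rising NTPs could also imitate depletion. Increases in most dNTPs would argue against general starvation, even with a modest dCTP dip.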